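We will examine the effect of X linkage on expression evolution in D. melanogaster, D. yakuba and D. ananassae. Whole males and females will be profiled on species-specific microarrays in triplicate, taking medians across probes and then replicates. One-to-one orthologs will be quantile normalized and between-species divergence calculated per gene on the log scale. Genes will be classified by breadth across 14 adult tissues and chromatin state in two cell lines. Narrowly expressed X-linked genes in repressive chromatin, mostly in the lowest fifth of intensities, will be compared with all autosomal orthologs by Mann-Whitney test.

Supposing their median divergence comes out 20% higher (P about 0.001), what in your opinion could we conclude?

The obvious reading is that X linkage speeds expression evolution, as might be expected if recessive beneficial mutations are exposed to selection in hemizygous males. A P value near 0.001 makes chance an unattractive explanation for the difference.

However, the two groups differ in much more than chromosome. The X-linked genes were selected for narrow expression and repressive chromatin, and are mostly faint, whereas the autosomal set includes abundant, broadly expressed housekeeping genes. Narrowly expressed genes tend to diverge faster wherever they lie. In whole flies, their signals also shift with species differences in relative organ size.

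Low intensity adds a measurement problem. Near background, small absolute errors can become sizeable log differences, and each species has its own probes with their own affinities and background. Medians across replicates reduce random noise but retain those probe effects, and quantile normalization does not correct them gene by gene. These influences fall disproportionately on your X-linked set and could readily produce a 20% excess without any contribution from the X.

The informative comparison is with autosomal genes matched for breadth, chromatin state and intensity, separately in each sex. Check that any excess survives removal of genes near background, and compare it with variation among replicates.

As designed, the result shows only that this selected class has higher measured divergence than autosomal genes overall. It cannot be attributed to X linkage.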